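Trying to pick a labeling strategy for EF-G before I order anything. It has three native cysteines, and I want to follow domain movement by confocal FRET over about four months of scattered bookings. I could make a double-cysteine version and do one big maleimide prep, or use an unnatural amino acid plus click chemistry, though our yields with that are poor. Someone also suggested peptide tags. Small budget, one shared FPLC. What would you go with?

I'd go with the double-cysteine version and one big maleimide prep, provided it tolerates freezing. It is cheap, needs little FPLC time, and cysteine-free EF-G is an established labeling background.

- Replace the three native cysteines using published substitutions for your species. Choose exposed, nonconserved sites whose distance changes across the dye pair's Förster radius, usually 5 to 6 nm, and order two pairs in case one fails.
- Test on a small scale first. Reduce, desalt, and label about 50 µM protein at pH 7.0 to 7.5 with a two- to threefold excess of each dye for two hours. Alexa 488 and 594 are a reasonable pair.
- Quench with DTT, remove free dye and aggregates by gel filtration, and check activity, ideally translocation, since GTP hydrolysis can survive when movement is impaired.
- Before scaling up, compare several thawed aliquots with never-frozen protein. Freezing can unpredictably give labeled EF-Tu a false compact population at E = 0.9 to 1, though EF-G may be fine. If yours changes, label small batches before bookings instead.
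- If they match, flash freeze 5 to 10 µL aliquots at a few micromolar with 10% glycerol and store at −80 °C. One per booking, checked against your fresh histogram, will easily cover four months.

Random labeling is usually fine, particularly if alternating excitation lets you discard donor-only and acceptor-only molecules. Click chemistry is worth its poor yield only if the cysteine replacements harm activity or you need each dye at a defined site. I'd skip peptide tags, which mostly suit termini and add flexibility that blurs domain movements.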